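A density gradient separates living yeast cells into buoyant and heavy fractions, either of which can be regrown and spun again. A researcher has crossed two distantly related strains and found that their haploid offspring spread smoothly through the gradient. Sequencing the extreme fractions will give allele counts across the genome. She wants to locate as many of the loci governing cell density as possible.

Most people would first repeat the spins, but these select on whole inherited blocks.

Consider neighboring effects a and b, with recombinant fraction R. Parental combinations contribute a + b and recombinants contribute a − b, averaging a + b(1 − 2R). When b = −a, only 2aR remains.

For close loci with single-meiosis fraction r, n randomly mated meioses give R ≈ r(n + 1)/2. Three meioses thus roughly double that remainder.

She should therefore intercross large, unselected populations twice before spinning. Experience varies between labs, so she should verify the gain against one-meiosis offspring.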